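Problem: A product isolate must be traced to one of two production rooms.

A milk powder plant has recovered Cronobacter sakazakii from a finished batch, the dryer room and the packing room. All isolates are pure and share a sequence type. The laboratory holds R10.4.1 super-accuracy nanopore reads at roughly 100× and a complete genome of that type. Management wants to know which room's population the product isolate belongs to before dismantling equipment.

Risk: The assignment may rest on a few SNPs shared with one room. Clair3 sometimes labels sound SNPs heterozygous, and `--haploid_precise` then deletes them without warning. If all carriers lose a site, the rooms look more alike, and reviewing Clair3's output cannot reveal it. Allowing all heterozygous calls brings in more false SNPs than true ones.

Remedy:

1. Map to the complete genome and run PACU as well as Clair3 on those alignments.
2. Filter each output at an allele frequency near 0.8, with quality thresholds drawn from its own scores.
3. Merge all positions and count bases there in each isolate. Enter N unless both strands clearly favour one base.
4. Leave repeats unmasked where mapping is unique and depth is normal, as they may distinguish the rooms.
5. Build a tree per caller, and name a room only if they agree.

Verification: Confirm a narrow assignment with polished assemblies, which outperform mapping in some species. The merging step lacks benchmarking, so check both routes against Illumina data from a few plant isolates.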